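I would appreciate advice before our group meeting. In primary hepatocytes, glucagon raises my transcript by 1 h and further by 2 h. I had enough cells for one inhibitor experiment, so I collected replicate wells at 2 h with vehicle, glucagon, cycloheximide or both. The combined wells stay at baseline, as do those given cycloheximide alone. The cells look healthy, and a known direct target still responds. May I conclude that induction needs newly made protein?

Data like these arise when a stimulus must first produce a protein, often a transcription factor, that then raises the RNA. Blocking translation removes that intermediate.

A lone 2 h harvest causes trouble when induction looks intact, because RNA can accumulate under cycloheximide and conceal earlier suppression. Your combined wells are still at baseline. Nothing has caught up, so you can read the result in the usual way.

1. Put expression on a linear scale for vehicle (U), glucagon (S), drug (C) and both (B).
2. Check that S significantly exceeds U and that C matches U.
3. Work out inhibition as 1 − (B − U)/(S − U), then as 1 − (B − C)/(S − U) to allow for an additive drug effect.
4. If both exceed the customary 80% threshold, as your description implies, report a clear second phase transcript, whose induction needs new protein.

Show the responding direct target too, since it demonstrates that signalling survived treatment. There is no need to spend more hepatocytes on an earlier sample.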